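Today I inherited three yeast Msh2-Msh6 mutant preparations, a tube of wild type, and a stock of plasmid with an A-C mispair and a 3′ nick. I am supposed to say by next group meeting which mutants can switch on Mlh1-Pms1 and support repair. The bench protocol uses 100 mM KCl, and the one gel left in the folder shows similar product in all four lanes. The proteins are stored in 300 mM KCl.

Simply repeating that gel won't settle this. At 100 mM, poor activation can yield normal repair, even repair that disappears with dead Pms1. I need two salt concentrations, shared by both assays.

My stocks matter too. Adding 1 µL to a 10 µL reaction contributes 30 mM, so I'll tally every addition at each stage and compensate.

I'll try 0.2 nM Exo1 with 5 nM plasmid, adjusting until repair needs Mlh1-Pms1. The DNA, both heterodimers, PCNA and RFC get ten minutes at 30 °C with ATP, 5 mM magnesium and 0.5 mM manganese before everything else goes in.

The essential layout is all four proteins at 100 and 140 mM total KCl, scored for repair and for nicking. For nicking, I'll drop Exo1, RPA and polymerase and probe the nicked strand after denaturing electrophoresis. Since 140 is thinly supported, I'll lower it if wild type struggles.

After three runs, I'll plot (mutant − background)/(wild type − background) against salt. A downward slope means a defect. Anything staying near one still needs genetics before I call it proficient.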